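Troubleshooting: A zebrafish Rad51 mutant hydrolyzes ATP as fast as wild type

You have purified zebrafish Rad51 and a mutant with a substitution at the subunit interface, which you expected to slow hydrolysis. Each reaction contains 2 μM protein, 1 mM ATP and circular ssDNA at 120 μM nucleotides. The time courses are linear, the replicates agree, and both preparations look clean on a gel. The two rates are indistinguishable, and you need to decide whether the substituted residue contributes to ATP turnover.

Titrate the ssDNA for each protein, and compare them near the wild-type optimum before drawing a conclusion. Your reactions contain 60 nucleotides per protomer, about twenty times the binding stoichiometry. Such an excess seems to guarantee full activation, but human RAD51 activity rises to a peak and then falls as DNA increases. Variants need not fall in proportion, so wild type can end up matching a protein with little more than half its peak turnover.

The evidence for this masking is narrow, and the cause of the decline is unknown. Zebrafish Rad51 may simply plateau, which these steps will reveal.

1. Calculate the starting point as DNA (μM nucleotides) = 3 × protein (μM). Here that is 6 μM.

2. Keep protein at 2 μM and ATP at 1 mM. Test both proteins at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer, meaning 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides.

3. Compare the positions and heights of the peaks. A lower peak at the same ratio, which more DNA cannot rescue, argues against weak binding. A peak shifted toward more DNA suggests impaired binding or assembly. If it shifts, recheck protein concentrations, measure binding independently and report the whole curves.

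4. Examine the zero- and low-DNA reactions. A mutant can have higher basal activity but a lower maximum, so give absolute rates alongside fold stimulation.

5. If the optimum is shared, hold DNA there and vary ATP from about 5 μM to 1 mM in triplicate. Fit v = kcat[E][ATP]/(Km + [ATP]), where [E] is the protomer concentration. Saturating ATP alone can hide a severalfold change in Km.

Call the mutant's ATPase normal only after confirming that wild type was near its own maximum. Test strand exchange separately, since it can survive a reduction in hydrolysis.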